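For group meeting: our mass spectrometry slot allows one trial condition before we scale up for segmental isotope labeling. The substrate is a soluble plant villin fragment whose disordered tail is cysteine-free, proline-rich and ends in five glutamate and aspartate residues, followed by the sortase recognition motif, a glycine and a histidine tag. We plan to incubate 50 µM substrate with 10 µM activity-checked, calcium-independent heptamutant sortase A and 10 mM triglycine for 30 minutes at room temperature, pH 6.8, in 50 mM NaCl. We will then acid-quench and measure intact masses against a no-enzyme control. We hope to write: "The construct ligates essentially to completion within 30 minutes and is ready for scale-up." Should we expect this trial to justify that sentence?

I need only five turnovers per enzyme. Reaching 95% conversion in 30 minutes with 10 µM sortase requires an effective efficiency of roughly 170 per molar per second, which is plausible for the heptamutant on an accessible motif. Calcium is unnecessary, and the extra glycine after the motif should support cleavage.

At pH 6.8, most triglycine is protonated, but about 0.5 mM remains as free amine. That may cost some speed, although the 200-fold total excess should suppress reversal and compete well with hydrolysis. Intact masses will distinguish substrate, ligated product and hydrolyzed product, and acid should stop the reaction.

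Then there is the tail, which I have been treating as a passive tether. It cannot form disulfides, but disorder does not guarantee a good substrate. The prolines restrict its conformations, and five carboxylates sit directly against the motif, where the enzyme must bind. They will be charged at pH 6.8, and 50 mM NaCl gives a screening length of about 1.4 nm, so the enzyme's surface will feel them. They could disfavor productive binding or pair with the partly protonated histidine tag across the motif. The activity check shows that the enzyme works, but does not establish its rate on this junction.

Do I have enough margin? If an ordinary substrate reached 99% in this time, a fivefold slowdown would leave mine near 60%. I don't know the actual penalty, but excess triglycine cannot rescue slow formation of the acyl-enzyme, which comes before its attack.

I therefore shouldn't expect this trial to justify the sentence, because partial conversion is a real risk. With only one slot, I would insert a short neutral spacer such as GGGGS between the acidic residues and the motif, accepting the extra residues in the product. I'll test that construct under the planned conditions and report the conversion measured.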